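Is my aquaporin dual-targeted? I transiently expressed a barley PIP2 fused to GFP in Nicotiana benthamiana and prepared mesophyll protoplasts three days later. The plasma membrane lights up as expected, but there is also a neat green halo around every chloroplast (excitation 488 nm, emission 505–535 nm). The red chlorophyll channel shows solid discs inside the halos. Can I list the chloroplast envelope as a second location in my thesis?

You cannot yet. At those settings, chloroplast autofluorescence can produce green halos around red discs. Take your protoplasts to a fluorescence lifetime microscope and compare three regions in the green channel: halo, plasma membrane and chloroplast interior. The membrane provides your GFP reference, typically 2–3 ns, while the interior usually decays faster. Treat a halo without GFP's lifetime as background. Spectral unmixing against GFP and untransformed chloroplasts is the fallback. Until either confirms GFP there, list only the plasma membrane and call the halos possible autofluorescence.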